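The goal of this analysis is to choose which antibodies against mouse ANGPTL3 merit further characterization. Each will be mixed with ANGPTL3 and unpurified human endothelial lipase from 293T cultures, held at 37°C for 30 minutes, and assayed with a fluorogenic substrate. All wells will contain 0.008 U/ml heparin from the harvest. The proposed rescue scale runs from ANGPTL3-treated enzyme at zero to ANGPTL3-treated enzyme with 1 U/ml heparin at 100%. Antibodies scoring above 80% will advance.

The wells proposed to define full rescue contain over a hundred times as much heparin as the antibody wells. Although 1 U/ml blocks ANGPTL3, it can also accelerate the loss of lipase activity during incubation. The top of the scale could thus be too low, inflating scores and letting weak antibodies pass.

Full rescue will instead be defined by enzyme without ANGPTL3, at 0.008 U/ml heparin, incubated for the same 30 minutes. This carryover leaves the enzyme sensitive to inhibition. With E as that activity, I as activity with ANGPTL3, and A as activity with ANGPTL3 plus antibody, percent rescue will be 100 × (A − I) / (E − I). A plate will be scored only if I is clearly below E.

The high-heparin wells will serve solely as a separate check that inhibition can be blocked. They will be paired with equally incubated wells containing 1 U/ml heparin and no ANGPTL3, and evaluated as 1 − (with ANGPTL3 / without ANGPTL3).

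Only antibodies exceeding 80% on the low-heparin scale will advance.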